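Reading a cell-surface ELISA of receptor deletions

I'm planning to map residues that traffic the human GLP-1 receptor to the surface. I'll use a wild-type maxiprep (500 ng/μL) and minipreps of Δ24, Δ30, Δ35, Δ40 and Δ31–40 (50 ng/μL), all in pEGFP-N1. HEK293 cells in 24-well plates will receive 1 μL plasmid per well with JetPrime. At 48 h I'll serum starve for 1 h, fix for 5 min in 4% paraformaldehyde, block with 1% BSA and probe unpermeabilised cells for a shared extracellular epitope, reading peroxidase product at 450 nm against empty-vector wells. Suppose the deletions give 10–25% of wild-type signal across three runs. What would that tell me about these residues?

Your wells will not receive the same amount of DNA. One microlitre delivers 500 ng of wild-type plasmid, a usual JetPrime dose for a 24-well plate, but only 50 ng of each deletion. If expression scales roughly with dose, a deletion that traffics perfectly would give about 10% of the wild-type signal. If expression or the peroxidase readout begins to saturate at the higher dose, it could easily give 20 to 25%. Your whole predicted range is therefore compatible with normal trafficking.

For that difference to be harmless, expression would have to be near its plateau at 50 ng, which you cannot assume. The lower dose will probably mean fewer transfected cells and fewer copies per cell. A fixed reagent volume would also change the reagent-to-DNA ratio tenfold, and miniprep impurities may reduce delivery further. Subtracting empty-vector wells corrects none of this, and all three runs would repeat the same bias.

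Even at equal doses, a deletion could reduce synthesis or stability. A surface-only ELISA cannot separate less receptor overall from a smaller fraction reaching the membrane. That is a realistic concern for deletions around the signal peptide and the start of the extracellular domain, so you need a measure of total receptor.

As planned, the result would not show that these residues are needed for trafficking. The tenfold DNA shortfall is the likeliest explanation, although it could conceal a real defect. Transfect equal masses of comparably purified plasmid at the same reagent ratio, for example 500 ng each, which is 10 μL at your miniprep concentration. Then normalise surface signal to total receptor in parallel permeabilised wells, or to GFP if the fusions are in frame. Wild type at 50 ng would directly show the dose effect. Only a reduced surface-to-total ratio under matched conditions would implicate the deleted residues in surface delivery.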